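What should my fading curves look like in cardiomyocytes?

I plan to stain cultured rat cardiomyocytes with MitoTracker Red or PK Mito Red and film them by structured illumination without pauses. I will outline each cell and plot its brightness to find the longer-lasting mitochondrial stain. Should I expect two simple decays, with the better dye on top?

Not necessarily. In U-2 OS cells imaged this way, 0.5 μM MitoTracker Red appears in the endoplasmic reticulum, and cells brighten briefly before fading. A cell outline counts that misplaced dye, so the upper curve can have a false lead. Treat this as a risk to check in cardiomyocytes.

Threshold every frame, confirming that the masks retain faint mitochondria and omit reticulum. Plot the mean inside them alongside your cell curve, and score stray signal and swelling separately. If the curves part, choose the dye that holds up better within mitochondria.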